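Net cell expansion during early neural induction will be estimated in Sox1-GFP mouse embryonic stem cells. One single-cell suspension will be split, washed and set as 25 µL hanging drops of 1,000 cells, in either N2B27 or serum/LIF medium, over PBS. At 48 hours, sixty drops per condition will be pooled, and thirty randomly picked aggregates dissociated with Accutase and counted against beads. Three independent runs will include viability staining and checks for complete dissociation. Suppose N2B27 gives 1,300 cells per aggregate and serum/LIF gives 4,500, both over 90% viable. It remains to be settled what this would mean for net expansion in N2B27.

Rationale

Dividing 1,300 by the 1,000 cells seeded suggests 1.3-fold expansion in N2B27, against 4.5-fold in serum/LIF. The serum figure implies a doubling time of about 22 hours, which is reasonable for aggregated cells. The N2B27 figure implies near stasis, although mouse embryonic stem cells ordinarily keep cycling quickly during the first two days of neural induction. That gap needs an explanation.

Exhaustion or evaporation of the medium is unlikely to supply it, since both sets of drops hang over PBS and 25 µL is generous for a few thousand cells. Counting losses are also a poor candidate, because dissociation is checked and beads correct for the volume sampled. Death after withdrawal of serum and LIF is plausible, and high viability does not exclude it, as dead cells are shed from aggregates. However, death properly belongs in a net expansion figure and would not invalidate one.

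The remaining difficulty is that input is measured per drop and output per aggregate. These correspond only if each drop gathers its cells into one body. Serum supplies adhesive proteins that can help cells collect together, whereas washed cells in N2B27 may form several smaller aggregates or leave satellites and loose living cells. Three aggregates of 1,300 in one drop would represent 3.9-fold expansion, close to the serum value. Pooling sixty drops erases this information, and thirty aggregates can be picked just as easily from 180 as from sixty. Random picking, viability staining and independent runs would all leave the error undetected. Such splitting is a substantial risk, though it is not established, and it would exaggerate precisely the difference being sought.

The result should therefore be read as showing smaller aggregates in N2B27, with net expansion undetermined. In both media, aggregates per drop will be recorded before pooling, and the entire contents of a known number of drops will be dissociated and counted. Expansion will be reported as viable cells recovered per cell seeded.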